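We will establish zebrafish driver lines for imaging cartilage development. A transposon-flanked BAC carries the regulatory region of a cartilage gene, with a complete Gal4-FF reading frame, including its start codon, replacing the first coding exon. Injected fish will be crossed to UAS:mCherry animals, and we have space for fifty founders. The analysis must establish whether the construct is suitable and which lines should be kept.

We will proceed with Gal4-FF. Its weakness threatens a screen when it lacks a start codon and is produced only as a fusion to a trapped protein, in which case Gal4-VP16 is the default. Our cassette initiates its own translation, and Gal4-FF works well that way, so no activator comparison is needed. We will confirm mosaic cartilage fluorescence in injected reporter embryos, raise healthy positives, and report the fraction of founders that transmit. We will keep lines whose fluorescence matches the gene's in situ pattern and persists through another outcross.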